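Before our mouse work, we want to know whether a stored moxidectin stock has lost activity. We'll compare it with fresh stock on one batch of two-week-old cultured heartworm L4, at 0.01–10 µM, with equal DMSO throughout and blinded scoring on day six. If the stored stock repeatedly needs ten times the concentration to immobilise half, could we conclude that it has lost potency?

A solvent difference would be the obvious objection, but your DMSO is equal throughout.

You're also testing artificially raised organisms, which often succumb more readily than their natural counterparts. That probably applies here. Cultured L4 are stunted, with a moxidectin IC50 near 0.3 µM, whereas host-reared L4 need roughly 50–65 µM and a series extended by two to three logs.

But this misleads only when cultured sensitivity is used to predict the response of host-reared worms. You're comparing two tubes on a single batch of larvae. However frail that batch is, it is equally frail for both, and cannot create a tenfold difference between them.

So yes, you could. Keep the cultured larvae and your 0.01–10 µM series, compare the two IC50s, and replace the stock if that gap appears.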